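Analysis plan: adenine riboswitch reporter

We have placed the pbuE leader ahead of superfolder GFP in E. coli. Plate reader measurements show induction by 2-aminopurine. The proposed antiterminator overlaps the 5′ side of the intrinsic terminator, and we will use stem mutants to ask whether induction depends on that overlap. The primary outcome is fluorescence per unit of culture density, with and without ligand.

A hasty analysis would count a bright mutant against the model. Yet swapping partners in just four loop-end pairs can make a terminator leak, with complementarity, GC content and U-tract preserved. That threshold may not generalize, so we will measure ours.

We will accumulate swaps singly from each end of the overlap. Every variant, and wild type, will also be assayed with the aptamer and upstream antiterminator strand deleted. Only variants that still terminate like wild type will count. The smallest of these that stay dark in both conditions will support the model, provided both series agree.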